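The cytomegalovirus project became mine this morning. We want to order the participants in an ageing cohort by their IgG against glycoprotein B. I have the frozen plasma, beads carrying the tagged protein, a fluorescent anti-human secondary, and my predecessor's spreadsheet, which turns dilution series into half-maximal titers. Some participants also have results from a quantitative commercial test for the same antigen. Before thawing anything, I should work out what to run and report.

Different plasmas can flatten out at very different signals on the same beads, sometimes orders of magnitude apart. So I can't assume that a flat stretch means the antigen is full. Its height may be the very thing that tells me who has more antibody.

That makes the spreadsheet my main worry. A half-maximal titer, or EC50, is measured against each sample's own maximum. Two curves of identical shape get identical titers even if one is a hundred times taller, and the short one ends up ranked far too high.

I'll begin with participants who span the commercial results, making eight fourfold dilutions from 1/25 and mixing empty beads into all wells. Then I'll draw the curves on common axes with no normalization. Should they reach one plateau and differ mostly in horizontal position, the spreadsheet can stay. Otherwise I need to keep height in the answer, and forcing one upper asymptote on the fits would misdescribe the data.

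I'll compute two candidates. One is the area under the curve of antigen signal minus empty-bead signal, using the same log-dilution limits throughout. The other is log(antigen signal / empty-bead signal) at a single dilution where signal is nearly maximal and replicates agree. I'll try 1/100 first, as less dilute plasma invites noise and prozone suppression. Any strong samples that bunch at a common bead or detector ceiling will need more dilution.

Every plate also gets a titration of pooled positive plasma, to reveal drift and let me tie the values to a reference standard.

Finally, I'll compare EC50, area and log ratio with the commercial values by Spearman correlation, and see whether the plots bend over among the strongest samples. If the log ratio matches the area's performance, the rest of the cohort needs just one dilution. Support for this approach is narrow and the plateau differences are unexplained, so my own check decides. I'll claim a ranking, without implying that double the signal means double the IgG.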